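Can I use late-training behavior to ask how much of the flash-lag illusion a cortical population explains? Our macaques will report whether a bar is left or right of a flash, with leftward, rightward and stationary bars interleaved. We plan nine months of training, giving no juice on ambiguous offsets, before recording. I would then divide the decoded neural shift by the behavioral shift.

Check that denominator first. Withholding reward on ambiguous trials substantially shrinks the measured bias in simulated learners with separate criteria, because the mismatch between payoff and perception moves those criteria. Monkeys' measured illusions can also wane over months, probably for that reason. A behavioral shift reduced by criterion learning would inflate your ratio.

Plot each direction's bias relative to stationary bars from first exposure, accounting for speed and other settings. If it wanes, first try an online reward boundary, which maintains the bias in simulated learners whose perception is constant. After each trial, jointly fit

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S),

where x is offset, Φ the cumulative normal and D the common decision bias. Lapses λ1 and λ2, noise S and perceptual bias P vary by condition, with P = 0 for stationary bars. Reward "right" above P's posterior mean and "left" below, without adding D. Compare this with your rule for about 30 sessions on fresh, matched, counterbalanced contexts, since fitting cannot unmask a bias that learning has hidden.

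Use the late behavior if the bias stays flat with tight error bars. Otherwise, get an independent perceptual measure before interpreting the ratio.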